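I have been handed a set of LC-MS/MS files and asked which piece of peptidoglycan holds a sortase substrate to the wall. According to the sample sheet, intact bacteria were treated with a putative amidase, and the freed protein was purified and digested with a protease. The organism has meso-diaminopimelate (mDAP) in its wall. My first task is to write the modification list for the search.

I could start every candidate at L-Ala, as an amidase implies. But "putative" may mean only homology, and the cells' own hydrolases were in the tube too. Anchors freed from intact C. difficile by CD27L can begin at D-Glu. I don't know how widely that applies, so I will list stems with and without position 1, including dimers trimmed on either or both stems.

Onto the peptide ending at the sorting-motif threonine, I will add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly.

The hit I must treat most carefully is +372.164 Da, because an untrimmed tripeptide and a trimmed tetrapeptide share that formula. If the stem sheds Glu (129.043 Da) while keeping Ala, leaving y ions at +243.122 Da, Glu comes first. An 89.048 Da loss then puts Ala at the C terminus. Losses of 71.037 and 200.080 Da would favor the untrimmed form.

I want several agreeing ions that the protein itself cannot supply. An alanine-free companion at +301.127 Da would corroborate trimming.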